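Thioflavin T is a dye that glows when it lodges in amyloid fibrils. Mix amyloid-beta monomers with a non-ionic amphipol polymer and the glow can stay faint, although electron microscopy shows plenty of fibrils. Possibly the polymer covers the dye's binding grooves. Any probe that needs somewhere to land can mistake a blocked site for a missing target.

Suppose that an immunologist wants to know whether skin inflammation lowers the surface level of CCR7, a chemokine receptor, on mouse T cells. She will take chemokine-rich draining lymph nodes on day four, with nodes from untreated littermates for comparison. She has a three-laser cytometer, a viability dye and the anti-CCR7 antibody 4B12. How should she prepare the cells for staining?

Her groups differ in their supply of something that sticks to the target, and whichever has more of it risks being undercounted. The antibody corresponds to the dye, the receptor to the fibril, and the chemokine to the suspected coating. Cells receiving a strong signal to stay in the node could look like cells preparing to leave.

Bound chemokine, especially CCL19, can indeed hide CCR7 from 4B12 while the receptor remains on the surface. Laboratories report mixed results, so she should test for it. This covering can be removed, so she needs no second instrument. She should split each mouse's cold suspension before adding antibody, mock-wash one half, and give the other ice-cold 0.2 M acetic acid with 0.5 M NaCl, piloting 15–60 seconds. After immediate neutralization and two washes, both halves get the same stain. If the inflamed samples rise to match the washed controls, masking is the likely explanation.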